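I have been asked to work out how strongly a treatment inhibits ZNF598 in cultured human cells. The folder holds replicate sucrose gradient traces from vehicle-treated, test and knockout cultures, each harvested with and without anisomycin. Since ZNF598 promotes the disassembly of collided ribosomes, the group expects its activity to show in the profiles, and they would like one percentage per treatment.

My first thought is to count halfmers, since splitting can leave an extra 40S on the message. But anisomycin produces halfmers in knockout cells too. If they stayed unchanged and made up half my score, complete inhibition would read 50%. Scaling them to the knockout would only divide by a near-zero difference, so I will report them separately.

What I need is the change that the knockout suppresses. Under anisomycin, losing ZNF598 should leave polysomes higher and both 60S and 80S lower than in vehicle. I will therefore keep 80S, although simple splitting predicts only free subunits.

I will integrate all three as fractions of total ribosomal absorbance, excluding shoulders consistently, and subtract each matched unstressed value to get Δ. Inhibition is 100 × (Δvehicle − Δtest)/(Δvehicle − Δknockout). I will average the measures whose controls separate clearly beyond noise and take uncertainty from biological replicates.

I must also inspect the baselines, because reduced ribosome loading could mimic inhibition. This composite still needs validation, so I will check that its components agree.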